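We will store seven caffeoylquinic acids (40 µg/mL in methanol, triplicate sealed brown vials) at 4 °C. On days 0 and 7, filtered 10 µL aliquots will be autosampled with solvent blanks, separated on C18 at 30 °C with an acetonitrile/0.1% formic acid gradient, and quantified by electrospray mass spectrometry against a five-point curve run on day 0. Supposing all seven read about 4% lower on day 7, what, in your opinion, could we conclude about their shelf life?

The weak point is reading day 7 samples against a day 0 curve. Electrospray response commonly shifts by roughly 5–15% between days, and no internal standard or fresh calibrant corrects for that here. Triplicate vials share the shift, while blanks cannot reveal it. An equal fall in seven compounds also suggests drift, since mono- and dicaffeoylquinic acids generally isomerise or degrade at different rates. Equally, increased sensitivity could be masking a larger loss.

Repeat with freshly prepared standards on each day, add an internal standard just before analysis, and look for new isomer or methyl ester peaks. As it stands, you could conclude that gross degradation within a week is unlikely, but you could neither claim a 4% loss nor assign a shelf life.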